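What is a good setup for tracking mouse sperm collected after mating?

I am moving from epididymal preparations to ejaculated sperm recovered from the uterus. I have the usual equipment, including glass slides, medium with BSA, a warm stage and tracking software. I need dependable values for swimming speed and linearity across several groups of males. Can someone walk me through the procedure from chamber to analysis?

The biggest change is that you need a nonadhesive chamber, verified with fresh ejaculated sperm. BSA is usually enough for epididymal cells, of which fewer than one in ten stick. With fresh ejaculates, be prepared for something like three in four to stick by the head, probably because accessory gland secretions change their surface. That figure rests on limited evidence, but step 3 shows you your own rate.

Stuck cells go on beating and may be scored as motile, dragging down straight-line velocity (VSL) and linearity. Filtering them out leaves a minority that may not represent the sample. Incubation is no cure either, as many remain stuck after two hours and the escapees tend to be hyperactivated.

1. Melt agarose at 0.5–1% in water. Dip warm, clean slides and coverslips, let the excess run off, and dry to a thin film. This is a general-purpose coating whose success you must confirm.
2. Put the chamber together with the coated sides inward and spacers of about 100 µm. Rehydrate with 37°C medium and drain before loading.
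3. Load portions of one fresh ejaculate into coated and uncoated chambers. Do not substitute epididymal sperm, which look fine even without a coating.
4. Play both videos and label motile cells as free, intermittently attached or continuously attached. Attachment appears as a stationary head with an active tail.
5. Look for total attachment of roughly 10% or lower, with no weakening of the beat. If it stays high, examine the film for holes or test poly-HEMA. Plastic and commercial chambers need this same check.
6. Record all experimental samples at one short, fixed interval after mating and collection.
7. From attachment-free tracks, calculate VSL and linearity, which is VSL divided by curvilinear velocity. Give the attached fraction for every male. Where groups differ in that fraction, see whether your conclusion survives including the attached tracks.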